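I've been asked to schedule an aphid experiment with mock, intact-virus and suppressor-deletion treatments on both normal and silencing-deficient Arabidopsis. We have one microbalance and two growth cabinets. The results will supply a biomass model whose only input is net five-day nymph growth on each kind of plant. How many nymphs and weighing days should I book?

I notice that one final number will summarize several altered systems, and equal numbers can come from different processes. A silencing mutation can turn feeding deterrence into apparent toxicity while aphids stay just as small. If I were assigning a role to the suppressor, I'd need time for feeding recordings and recovery tests.

But that error requires an inference about why growth falls, and this model makes none. A microgram lost to fasting enters it exactly as one lost to poisoning does, and each kind of plant gets its own measurement.

Weighing is enough. Six treatments of 24 day-old nymphs make at least 144. I'll book two weighing days, five days apart, balance treatments across cabinets, and report relative growth rates.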